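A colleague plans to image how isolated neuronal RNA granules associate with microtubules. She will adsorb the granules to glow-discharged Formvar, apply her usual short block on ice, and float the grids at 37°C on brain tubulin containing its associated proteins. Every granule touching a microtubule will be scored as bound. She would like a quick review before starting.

Such images can arise without binding, because growing microtubules lodge on briefly blocked Formvar and some end up beside particles. She needs parallel grids of granule-sized latex beads, processed identically, to estimate how often that happens. Following cold serum and albumin with 10% goat serum and protease inhibitors for 15 minutes at 37°C will thin the stray microtubules without clearing them, although the warmth itself may not be what helps. She should proceed with both additions and describe the granules as binding only if their contact rate plainly outstrips that of the beads.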